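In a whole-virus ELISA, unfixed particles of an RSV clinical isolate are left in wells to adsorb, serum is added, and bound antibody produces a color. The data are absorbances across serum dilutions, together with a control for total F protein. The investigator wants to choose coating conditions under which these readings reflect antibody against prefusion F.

Below saturation, prefusion-specific signal is roughly proportional to A × F × r, where A is antibody concentration, F is total coated F and r is the share still prefusion. The control measures only F, so falling r masquerades as less antibody.

Customary refrigeration assumes that cold preserves r. Yet in sensitive isolates, r ends up lower after a day at 4 °C than at 20 °C, and it declines at both. Hence, coat briefly at 20 °C and assay immediately. Conformational evidence is sparse, so check each isolate against baseline with a prefusion-specific antibody before allowing refrigeration.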